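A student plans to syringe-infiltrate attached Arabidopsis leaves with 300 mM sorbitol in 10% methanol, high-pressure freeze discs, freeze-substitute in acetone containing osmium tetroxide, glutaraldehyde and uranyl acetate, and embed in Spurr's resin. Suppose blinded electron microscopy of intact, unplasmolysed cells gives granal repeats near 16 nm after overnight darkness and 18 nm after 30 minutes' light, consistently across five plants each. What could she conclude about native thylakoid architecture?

The step I would examine most closely is infiltration, because the cells are still alive. Methanol at 10% is about 2.5 M and enters quickly, so it could alter lipid packing and ion permeability. However, it partitions weakly into membranes, and both groups receive it. To create your result, it would have to shift one group's repeat by about 12% relative to the other. With brief exposure that seems unlikely, and leakier membranes would more probably weaken a response driven by ion gradients.

Sorbitol can draw water from cells, but 300 mM exerts roughly 0.7 MPa, comparable to leaf sap. It may lower turgor, although the unplasmolysed cells argue against severe water loss, and methanol equilibrates too quickly to add lasting osmotic stress. Flooding also restricts gas exchange, so she should infiltrate immediately before freezing and maintain the assigned lighting.

After freezing, acetone and resin can extract lipid and shrink structures, while osmium and uranyl deposits affect apparent membrane edges. Cold fixation with these and glutaraldehyde limits rearrangement. A repeat distance is fairly insensitive to stain thickness, and shared shrinkage preserves the ratio.

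She can reasonably conclude that illumination increases granal repeat by about 2 nm, or 12%, in these preparations, most likely reflecting a native response. She should report 16 and 18 nm as dimensions of infiltrated, embedded tissue, which only approximate living values. Attributing the expansion specifically to the lumen would require measuring it separately.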